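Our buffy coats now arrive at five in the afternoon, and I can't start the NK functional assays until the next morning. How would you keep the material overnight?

I'd isolate PBMCs that evening and rest them overnight at 37°C with 5% CO2, at about 2 million per mL in RPMI with 10% serum. Purify NK cells in the morning if needed. Leave out cytokines unless you want primed cells, since even low-dose IL-15 raises responses.

If evening processing isn't realistic, keep the sealed bag at room temperature, ideally gently rocking, and Ficoll first thing, aiming for within 24 hours of collection. Expect more granulocyte contamination and somewhat weaker function. Avoid the fridge, which worsens separation, and reserve freezing for batching donors, since thawed cells need a rest anyway.

Whichever you choose, treat every donor alike and include a K562 control. Ask for the bleed time too, as the buffy may already be a day old.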